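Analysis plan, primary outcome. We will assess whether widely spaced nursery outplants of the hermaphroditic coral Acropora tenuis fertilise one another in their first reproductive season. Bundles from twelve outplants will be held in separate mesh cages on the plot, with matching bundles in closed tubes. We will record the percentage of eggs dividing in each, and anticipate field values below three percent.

The customary estimate, cage minus tube, will not be used. In sparse Platygyra daedalea spawnings, sealed controls can miss selfing in mesh that could account for all apparent outcrossing. Whether Acropora behaves likewise is unsettled, so we will check parentage.

We will genotype larvae, donors and nearby gravid colonies, treating each mother as a candidate sire. The outcome will be total fertilisation multiplied by the outcrossed proportion of genotyped larvae, reported with numbers of larvae and mothers. Should genotyping fail, we will report total fertilisation as a maximum that could consist wholly of selfing.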